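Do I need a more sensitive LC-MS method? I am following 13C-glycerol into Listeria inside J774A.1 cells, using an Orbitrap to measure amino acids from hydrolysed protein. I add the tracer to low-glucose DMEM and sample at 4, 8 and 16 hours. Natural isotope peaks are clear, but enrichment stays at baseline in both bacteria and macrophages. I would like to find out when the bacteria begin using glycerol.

If you can measure natural isotope peaks accurately, look at the medium first. Low-glucose DMEM still contains about 5.5 mM glucose. In this infection model, 2.5 mM can be enough to stop glycerol labelling of host and bacteria alike, however healthy they appear. The problem probably lies in tracer delivery, so changing detectors is unlikely to help, and your flat curve says nothing about bacterial capability.

Keep glucose while growing the macrophages. When you infect, rinse them and move to glucose-free RPMI plus 20 mM [U-13C3]glycerol and 2 mM glutamine. Any later medium, including the gentamicin step, must also lack glucose. These cells tolerate prolonged withdrawal poorly, so shorten your series to, say, two, four and six hours.

The glucose effect is only thinly documented, so retain a matched glucose-containing arm and compare labelling, viability and bacterial counts. After correcting for natural abundance, look for bacterial enrichment clearly above the host's. Your new curve will describe incorporation during glucose withdrawal, which may itself increase reliance on glycerol.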